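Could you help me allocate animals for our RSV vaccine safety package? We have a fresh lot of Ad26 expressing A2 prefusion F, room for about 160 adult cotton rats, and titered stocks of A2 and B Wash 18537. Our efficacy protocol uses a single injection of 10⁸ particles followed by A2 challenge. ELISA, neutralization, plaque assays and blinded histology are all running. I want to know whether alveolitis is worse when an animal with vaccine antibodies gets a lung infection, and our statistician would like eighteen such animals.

Use your B Wash 18537 stock at 10⁵ pfu, and vaccinate the largest groups with just 2×10⁵ to 6×10⁵ particles, mostly near 2×10⁵.

It is the combination that delivers your eighteen. With A2, lowering the vaccine dose mainly divides animals into protected responders and infected nonresponders. Going up to 10⁶ pfu adds hardly any breakthrough and tends to inflame the alveoli even in controls. The B strain alone also falls short, because doses of 10⁶ particles or more protect across subgroups.

Begin with a pilot, as evidence for this narrow range is limited to one vaccine and one B strain. Space doses two- to threefold apart and look for seroconversion in roughly three animals out of four. A positive prechallenge ELISA or neutralization test counts. In both the pilot and the main experiment, challenge at week seven and collect lungs on day five afterward.

Next, calculate group size as eighteen divided by the pilot's proportion of seropositive animals with lung plaques among all those dosed. A proportion of 0.4 would mean 45, so book about 52. Reserve space for mock-vaccinated, previously infected and formalin-inactivated vaccine controls. Keep a 10⁸ group too, since enhanced pathology need not involve culturable virus.

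At analysis, first verify that the formalin-inactivated group has significantly more alveolitis than both negative controls. Then sort vaccinees into infected without antibodies, infected with antibodies, and protected with antibodies. Test each set against all three controls. Your key animals could sit slightly above the negatives yet far below the positive, which a pooled average could hide.

Should the package require A2 as well, measure lung NS1 RNA by RT-qPCR relative to beta-actin. Set the cutoff at the geometric mean of mock-challenged animals plus ten standard deviations, and confirm that the signal follows nasal titers. Tabulate it apart from plaques, because RNA may not represent live virus. However reassuring the outcome, risk in infants remains possible.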